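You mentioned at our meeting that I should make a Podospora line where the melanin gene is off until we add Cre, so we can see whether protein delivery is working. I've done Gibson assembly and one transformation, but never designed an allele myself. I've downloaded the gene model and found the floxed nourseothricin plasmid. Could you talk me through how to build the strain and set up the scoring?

I'd put the floxed cassette just before the start codon of PaPKS1, the melanin polyketide synthase gene, so colonies stay pale until Cre removes it. Avoid the introns: the leftover 34 bp loxP can form a hairpin and may disrupt splicing in a short intron even with the splice signals intact, so successes could look pale. An upstream scar can be nearly harmless, but results vary at both positions, so check yours in step 6.

1. Check that the loxP sites face the same way and enclose a terminator that will stop PaPKS1 transcription. Add one if needed.
2. Insert about 7 bp before a well-supported start codon, deleting nothing. Write out the excised allele, minimise cloning remnants and orient loxP so the scar adds no upstream ATG.
3. Gibson assemble the cassette between 1 kb homology arms and sequence it.
4. Transform protoplasts of a ku70 deletion strain with a few micrograms of linear DNA, selecting on about 50 to 75 µg/ml nourseothricin.
5. Confirm both junctions in pale transformants, then cross and recover homokaryotic progeny.
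6. Express Cre from a plasmid in one isolate. Compare onset and depth of colour in several PCR-confirmed excisants with wild type and the pale parent. They must darken, and become your positive controls. If they stay pale, move the insertion.

For scoring, regenerate Cre-treated and buffer-treated protoplasts at 27°C on osmotically stabilised medium without nourseothricin, which would kill your successes. Plate sparsely, with wild type and a positive control alongside. Set the scoring day and colour threshold from that control, since it may lag behind wild type. Count dark or sectored colonies as a fraction of all regenerants across three independent treatments. Sectors count because protoplasts can hold several nuclei. Confirm a few by PCR across the scar.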